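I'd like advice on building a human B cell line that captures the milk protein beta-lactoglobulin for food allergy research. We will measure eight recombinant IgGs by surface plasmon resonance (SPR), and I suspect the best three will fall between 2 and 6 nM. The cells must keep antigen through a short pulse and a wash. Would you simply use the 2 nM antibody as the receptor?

I would try all three as receptors first. Among insulin binders, a twofold SPR deficit can conceal roughly tenfold longer retention on cells. That is known only for a pair of related clones on immature mouse B cells, but you should not assume that your panel is exempt, especially when surviving a wash is the goal.

Put each antibody, and an irrelevant control, into your line in membrane form. Label receptors with a Fab so they are not crosslinked, and analyze only cells with matching receptor brightness. Otherwise the best expresser may look like the best binder.

Give retention the most attention. Load labeled beta-lactoglobulin on ice, add a large excess of unlabeled protein, and sample over time. Fit signal = background + amplitude × exp(−koff × t), then compare 0.693/koff with the length of your wash.

Also titrate the antigen to saturation, washing every sample identically. Net signal at your pulse concentration divided by net signal at saturation estimates occupancy. Make the line with the receptor that stays most occupied through your wash.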